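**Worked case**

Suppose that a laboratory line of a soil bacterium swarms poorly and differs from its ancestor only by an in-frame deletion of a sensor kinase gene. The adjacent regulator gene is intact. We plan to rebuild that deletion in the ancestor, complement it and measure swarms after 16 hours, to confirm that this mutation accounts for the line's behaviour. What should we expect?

One member of a working pair is being removed, and the member that stays can cause a defect of its own. Kinase and regulator mutants can both swarm poorly when a strain lacking the two swarms well, possibly because a solitary partner misbehaves. This misleads when a single mutant is used to argue that the whole system is required.

Here, however, the claim concerns the loss of one gene. Any harm done by the solitary regulator is a true consequence of that loss, and occurs in the laboratory line too.

The single deletion is therefore the right experiment. Assay the ancestor, the line and the rebuilt mutant with empty vector, beside the mutant complemented at near-native expression. Expect the rebuilt mutant to match the line and the complemented strain to match the ancestor. If so, report that losing the kinase impairs swarming.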